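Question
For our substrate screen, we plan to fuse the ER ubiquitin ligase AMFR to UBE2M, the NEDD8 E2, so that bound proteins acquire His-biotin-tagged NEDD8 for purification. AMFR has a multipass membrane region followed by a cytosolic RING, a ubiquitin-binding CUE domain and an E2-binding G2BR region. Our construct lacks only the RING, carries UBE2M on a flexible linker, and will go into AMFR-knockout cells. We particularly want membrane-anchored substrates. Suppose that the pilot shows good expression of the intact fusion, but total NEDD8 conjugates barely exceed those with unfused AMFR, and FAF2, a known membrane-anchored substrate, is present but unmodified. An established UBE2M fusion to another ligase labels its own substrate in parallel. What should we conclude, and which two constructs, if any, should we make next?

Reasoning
The parallel fusion works, so tagged NEDD8, its activation and detection are unlikely to be at fault. The AMFR fusion is intact and FAF2 is present, which removes the simple expression explanations. Inaccessible lysines on FAF2 could explain that one negative, but would not readily explain the low total signal. Bulk conjugates are an insensitive measure, yet together the results suggest a fusion that is poorly charged or cannot transfer NEDD8.

The missing RING is an unattractive explanation, because this method relies on tethering the E2, and restoring the RING would bring back substrate degradation. G2BR could recruit UBE2G2 and cause crowding, but it recognizes that particular E2 and has no obvious reason to inhibit UBE2M. The linker is already flexible, so lengthening it is a weak first move.

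The CUE domain is a more specific suspect. NEDD8 closely resembles ubiquitin and shares the hydrophobic patch that CUE domains recognize. Even weak binding could trap NEDD8 carried by an E2 on the same chain. However, CUE may also help recruit substrates, so disabling it in every construct could restore activity while losing the desired targets.

The membrane region also survives scrutiny. UBE2M normally works as a soluble protein and must dock on a bulky E1, much of which is nuclear. Confinement within an ER membrane complex could restrict charging or reach. Keeping the anchor seems necessary for membrane substrates, but labelling occurs on their cytosolic portions, and FAF2 is known to expose a large one. A soluble AMFR tail could still reach such proteins, although it would lose those recognized only within the bilayer.

The pilot therefore probably reflects a construct failure and gives no reason to reject FAF2 as a substrate. Which feature is responsible remains uncertain, so each new construct should change one. The first should be the soluble cytosolic tail, lacking the membrane region and RING but retaining CUE and G2BR, fused to UBE2M. The second should be the present membrane fusion with its CUE ubiquitin-binding surface disabled. The screen should use whichever restores FAF2 labelling, preferring the anchored version if both do.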